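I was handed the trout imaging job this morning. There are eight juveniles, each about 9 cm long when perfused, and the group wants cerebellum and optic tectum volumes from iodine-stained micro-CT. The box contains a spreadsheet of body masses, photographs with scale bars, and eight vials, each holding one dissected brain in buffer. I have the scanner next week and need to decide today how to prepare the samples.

My first thought with fish and iodine is the lenses. In a whole head they soak up stain, harden the beam and can darken the brain between them, so I would remove them beforehand. These vials contain only brains, however. No lens will be in the beam, and I can stain in the ordinary way.

I'll measure starting widths, then put one brain in aqueous 1% iodine with 2% potassium iodide (w/v), gently agitated at room temperature. Bare tissue should stain faster than a head, so I'll begin checking within hours.

I'll hold the scan settings steady, calibrate against air and water, and run profiles through the tectum and cerebellum away from the ventricles. Once both have distinct borders and good contrast, and their interquartile ranges have peaked, I'll adopt that duration for the other seven. A dim centre would make me suspect incomplete staining.

Then I can segment normally. Alongside the volumes, I'll give each region's shrinkage as 100 × (initial width − final width)/initial width.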